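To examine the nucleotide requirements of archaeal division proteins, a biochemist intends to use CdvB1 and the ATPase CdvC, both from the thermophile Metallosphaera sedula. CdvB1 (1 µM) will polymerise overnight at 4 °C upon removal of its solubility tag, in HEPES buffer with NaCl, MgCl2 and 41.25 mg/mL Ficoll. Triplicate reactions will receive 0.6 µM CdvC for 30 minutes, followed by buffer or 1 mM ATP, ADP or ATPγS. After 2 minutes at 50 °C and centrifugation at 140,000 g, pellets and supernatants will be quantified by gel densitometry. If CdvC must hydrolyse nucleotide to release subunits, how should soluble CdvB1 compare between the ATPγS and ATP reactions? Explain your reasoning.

Let's follow a CdvB1 subunit through the experiment. Overnight it loses its solubility tag and joins a filament, helped by Ficoll crowding. CdvC then arrives and has 30 minutes to bind, but without added nucleotide it has no fuel for extraction. Our subunit should still be polymerised when the reaction starts.

Now we warm it to 50 °C for two minutes. Could heat alone shake it loose? Metallosphaera sedula grows at around 70–75 °C, so unfolding is unlikely. A filament assembled in the cold might shed some subunits on warming, but it would do so in every tube. To hide the comparison, heat would have to dissolve most of the polymer, which is unlikely for this protein and would be obvious in the heated buffer control.

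With ATP, CdvC can grip our subunit and pull it free through repeated hydrolysis cycles. The enzyme is below its optimum temperature, but we have up to 0.1 µM hexamer, or one per ten subunits, so a few extractions per hexamer would give a visible shift. With ATPγS, CdvC can bind but largely stalls. Some ATPases hydrolyse this analogue slowly, though two minutes gives it little chance to catch up.

Next our freed subunit cools during transfer and centrifugation. Could it rejoin a filament before we measure it? Some may, but erasing the difference would require nearly complete reassembly from a submicromolar pool, while the spin is removing the remaining filaments that could seed it. We would more plausibly lose just part of the signal.

We therefore expect clearly less soluble CdvB1 with ATPγS than with ATP. The ATPγS supernatant should stay near the buffer and ADP background, while ATP moves CdvB1 from pellet to supernatant, though not necessarily completely, because nucleotide binding alone cannot drive release.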